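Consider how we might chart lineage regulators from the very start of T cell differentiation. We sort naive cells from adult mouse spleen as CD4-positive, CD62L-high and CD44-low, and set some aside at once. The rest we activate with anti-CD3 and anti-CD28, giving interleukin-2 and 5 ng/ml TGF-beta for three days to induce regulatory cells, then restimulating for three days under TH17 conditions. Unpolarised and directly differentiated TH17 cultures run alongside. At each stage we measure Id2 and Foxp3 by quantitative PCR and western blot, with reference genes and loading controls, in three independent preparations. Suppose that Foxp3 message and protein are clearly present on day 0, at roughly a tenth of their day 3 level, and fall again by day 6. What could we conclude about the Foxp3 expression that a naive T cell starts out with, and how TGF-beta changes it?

We could not conclude that naive T cells start out expressing Foxp3, or that TGF-beta raises it tenfold within each cell. The day 0 signal most probably comes from regulatory T cells that were already in the spleen and came through our sort.

We have to ask whether our gate would admit enough of them to explain the result. Regulatory cells make up roughly 10 to 15% of splenic CD4 T cells, and a substantial share are resting cells with high CD62L and fairly low CD44. As we excluded neither CD25-positive nor Foxp3-positive cells, we should expect very roughly 5 to 10% of our starting population to be regulatory. If most cells express Foxp3 on day 3, at a broadly similar level per cell, that minority would give about a tenth of the day 3 signal, which is just what we see.

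Quantitative PCR and western blotting both average over the population, so neither distinguishes a little Foxp3 in every cell from plenty in a few. Reference genes and loading controls cannot help, and all three preparations will carry the same contaminant.

The rise by day 3 probably does reflect real induction, which we can attribute to TGF-beta by comparison with the unpolarised culture. However, it would mainly represent Foxp3-negative cells switching the gene on, and our inflated baseline would make the fold change a serious underestimate. The fall by day 6 could include both loss of expression and outgrowth of Foxp3-negative cells.

We should therefore sort again with CD25-positive cells excluded or, better, take reporter-negative cells from a Foxp3 reporter mouse, and stain for intracellular Foxp3 at each stage. We would expect the day 0 signal to all but disappear, leaving a true naive baseline from which to chart both Foxp3 and Id2.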